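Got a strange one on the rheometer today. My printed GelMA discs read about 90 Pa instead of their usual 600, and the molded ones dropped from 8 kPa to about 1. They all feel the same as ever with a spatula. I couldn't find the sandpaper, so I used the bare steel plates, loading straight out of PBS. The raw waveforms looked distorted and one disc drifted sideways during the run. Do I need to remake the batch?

No, keep the batch. This is almost certainly wall slip, because wet gels skate on bare steel, which explains the distorted waveforms and sideways drift. Both types also fell by a similar factor while feeling unchanged, and you would notice an eightfold softening with a spatula.

1. Restore the grip with waterproof sandpaper, around 600 grit, stuck to both plates, or borrow crosshatched or sandblasted plates. Zero the gap again afterward.
2. Blot both faces briefly and use a disc that matches the plate diameter, since an undersized one also reads low.
3. Lower to contact and compress by about 10%, or use your usual loading setting. Go by gap for the printed discs, as even a small normal force can crush them. Let them relax for a couple of minutes.
4. Run an amplitude sweep at 1 Hz and your usual temperature, then measure within the plateau, typically at 0.1 to 1% strain. Add PBS around the edge only after contact is made.

Start with one molded disc. Clean sinusoids and a reading near 8 kPa will settle it, and you can discard today's numbers. If you can't get rough plates, a thin film of cyanoacrylate on disposable plates works for the molded discs. I'd only question the gels if they still read low with good grip and clean waveforms.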